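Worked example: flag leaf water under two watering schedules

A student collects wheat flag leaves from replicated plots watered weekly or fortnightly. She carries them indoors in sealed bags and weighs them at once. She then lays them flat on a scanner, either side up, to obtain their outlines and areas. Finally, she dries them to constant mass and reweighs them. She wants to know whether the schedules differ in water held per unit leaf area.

The standard calculation is appropriate. Leaf orientation matters when water is inferred from reflectance, because the lower face of a wheat leaf can appear wetter on indices that contrast near-infrared light with 1600 nm. Here the water is measured by a balance. The scanner supplies only an outline, which encloses the same area from either side, so one image per leaf is sufficient.

For each leaf, calculate:

Water per area = (fresh mass − dry mass)/one-sided area.

With masses in grams and area in square centimetres, the result is in g/cm². Check the image scale against a ruler, and make sure that no blade is folded or overlaps another, since an underestimated area inflates the answer.

Next, average the leaves within each plot, because the plot is the unit that received the watering schedule. Compare the plot means with a two-sample t-test, or with an analysis of variance that includes block if the field was blocked. Report the mean for each schedule, their difference and its confidence interval.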